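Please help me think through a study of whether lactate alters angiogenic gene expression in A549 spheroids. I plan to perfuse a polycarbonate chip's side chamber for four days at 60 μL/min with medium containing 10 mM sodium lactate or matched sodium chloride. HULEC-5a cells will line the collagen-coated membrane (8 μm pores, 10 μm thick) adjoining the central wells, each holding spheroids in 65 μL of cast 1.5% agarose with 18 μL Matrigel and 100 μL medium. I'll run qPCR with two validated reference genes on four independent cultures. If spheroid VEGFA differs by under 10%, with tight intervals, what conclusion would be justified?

A null result depends on lactate reaching the spheroids, so I'd start with delivery. Perfusion supplies 0.6 μmol per minute, while each 183 μL well needs only about 1.8 μmol to reach 10 mM. Endothelial consumption will barely dent that supply. Lactate diffuses through these dilute gels almost as through water, roughly 10⁻⁵ cm²/s, crossing a few millimetres in hours. It also passes readily through 8 μm pores and between cultured endothelial cells. Allowing for limited membrane area, I'd estimate equilibration in several hours to about a day. It would need to take several days to undermine your exposure.

Could the spheroids' own lactate erase the contrast? Assuming roughly 20,000 cells per well, production might be 5 nmol per hour. Against exchange of roughly 10 to 30 μL per hour, that adds under 1 mM in both arms, well short of your 10 mM addition.

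You could justifiably conclude that adding 10 mM sodium lactate for four days has little or no effect on whole-spheroid VEGFA mRNA at that endpoint, relative to matched sodium chloride, in this co-culture. Your intervals set the bound. That is an informative negative, though it doesn't extend to other angiogenic genes, VEGF secretion or lactic acidosis.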